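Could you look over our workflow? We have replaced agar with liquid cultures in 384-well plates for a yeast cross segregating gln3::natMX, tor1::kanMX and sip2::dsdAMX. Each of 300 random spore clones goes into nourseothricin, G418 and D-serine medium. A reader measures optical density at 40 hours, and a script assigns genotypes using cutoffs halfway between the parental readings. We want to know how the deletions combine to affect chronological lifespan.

Add a direct DNA test of SIP2 for all 300 clones. Your reader still measures growth on D-serine, which depends on uptake and nitrogen source and can mislead far more often than antibiotic resistance. Parental cutoffs may not suit recombinant backgrounds, particularly with a nitrogen regulator segregating. Background-dependent mistakes could then appear as lifespan interactions, even with perfect marker ratios.

Use the stocks that will seed the aging cultures. Set up three-primer PCR with a shared flanking primer and reverse primers in SIP2 and the cassette, so that band size identifies the allele. Include each parent and a water blank. Rerun failures, and restreak and check ploidy when both alleles amplify. Check GLN3 and TOR1 in roughly 30 varied clones, expanding to everyone if a miscall is confirmed.

Next, see whether reader and PCR disagreements cluster by direction, microplate or gln3 status, and retest them from single colonies. The limited evidence comes from agar, so this comparison supplies your rate for liquid. Store reader, PCR and final calls separately, and model lifespan on the final ones, leaving doubtful entries blank.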